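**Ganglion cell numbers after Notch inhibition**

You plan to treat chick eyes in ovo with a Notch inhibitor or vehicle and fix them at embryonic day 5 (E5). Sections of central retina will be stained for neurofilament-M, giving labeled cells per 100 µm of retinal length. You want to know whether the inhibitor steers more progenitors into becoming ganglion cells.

Report the neurofilament-M count as mixed neuronal precursors and young neurons, and try estimating ganglion cells from Islet1-positive, Prox1-negative cells. In central retina at E5–E6, neurofilament-M also labels cells bearing amacrine, horizontal, bipolar or photoreceptor markers. An inhibitor that simply increases neurogenesis could therefore appear to favor ganglion cells. Switching to RA4 gives another mixed count, and selecting cells by shape or position fails because amacrine and horizontal precursors also migrate toward the vitreous.

Match treated and control eyes by Hamburger–Hamilton stage and distance from the optic nerve head. Stain for Islet1 (1:50), with Prox1 (1:5,000) to exclude horizontal cells. Because the accuracy of this estimate is not established, check each group for overlap between Islet1 and AP2α, which marks many amacrine cells, and leave out any double-labeled cells.

Notch inhibition can hasten differentiation, so allow for the first cholinergic amacrine cells even at E5. They express Islet1 but neither Prox1 nor AP2α. Stain for choline acetyltransferase and remove the positive cells from both groups before comparing them.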